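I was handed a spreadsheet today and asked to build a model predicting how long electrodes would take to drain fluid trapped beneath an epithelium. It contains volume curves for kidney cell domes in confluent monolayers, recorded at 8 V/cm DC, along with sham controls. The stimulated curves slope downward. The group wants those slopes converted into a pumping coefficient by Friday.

My coefficient could have the wrong sign. Fields make monolayers migrate, which can collapse domes even while transport fills them. Before fitting anything, I need a repeat with migration stalled by partial PI3K inhibition, titrating LY294002 around 25 µM. I will measure motion around each dome, set a cutoff from shams while blind to volume, and compare only stationary domes with drug-treated shams. If they inflate, our drainage premise fails. Even then I can claim only direction, since the evidence involves one line and one drug that might affect transport.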